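An inhibitor's apparent effect includes every process it disturbs, whether or not we meant to disturb it. Aminooxyacetate, used against a sulfide-producing enzyme, can actually raise the hydrogen sulfide released by bacteria, probably by also blocking related enzymes that use sulfide up. Subtracting treated from untreated cultures therefore cannot isolate the producer.

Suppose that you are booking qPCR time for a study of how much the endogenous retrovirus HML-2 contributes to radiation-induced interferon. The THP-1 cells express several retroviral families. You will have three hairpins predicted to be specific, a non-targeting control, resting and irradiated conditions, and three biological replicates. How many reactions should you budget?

Like the sulfide consumers, other families can affect the readout unnoticed. Because they can add to the signal, however, suppressing them would inflate HML-2's apparent role, and a budget covering only HML-2 and interferon would conceal this.

HML-2 knockdown can lower even distant families, possibly through interferon or NF-κB feedback, so allow for measuring them:

1. Choose five by expression, regardless of sequence similarity. Without data, begin with HERV9NC, HERV4 and HERVK3.
2. Keep the hairpins separate, giving 24 samples.
3. Assay the five families, HML-2, interferon-β and two reference genes. Budget 216 reactions, plus technical replicates and no-reverse-transcriptase controls.
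4. Analyse the families first. If others fall, assign any interferon change to reduced expression of several families following HML-2 targeting.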